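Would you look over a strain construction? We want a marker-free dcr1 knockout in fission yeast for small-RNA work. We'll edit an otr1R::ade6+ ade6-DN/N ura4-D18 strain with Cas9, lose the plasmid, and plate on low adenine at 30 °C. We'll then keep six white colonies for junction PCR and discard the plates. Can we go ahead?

You are filtering by an expected appearance before checking genotype, and throwing away everything else. A knockout's appearance belongs to the whole strain, though. An expectation borrowed from another background can reject correct clones and favor those with something extra wrong.

With this reporter, the endogenous ade6 allele matters. Canonical silencing mutants such as clr4∆ are faint pink to nearly white with ade6-m210. With ade6-DN/N, both dcr1∆ and clr4∆ can be unmistakably pink. You might see no whites and decide that editing had failed. Or you might keep a rare white with an additional chaperone or transcription defect, or a silenced pigment gene, none of which junction PCR would reveal. Extra whiteness doesn't show more complete heterochromatin loss, and its basis in chaperone and transcription mutants remains unexplained.

Change the picking step before you start. Other groups' results vary, so check the shades yourself by growing the parent and a verified clr4∆ carrying ade6-DN/N on the same plates for four days. Your knockout should resemble that control. Assuming it is pink, take six matching pinks and leave the reds and near-whites. Restreak them next to the controls, run the PCR, and keep the original plates until sequencing has confirmed the deletion.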